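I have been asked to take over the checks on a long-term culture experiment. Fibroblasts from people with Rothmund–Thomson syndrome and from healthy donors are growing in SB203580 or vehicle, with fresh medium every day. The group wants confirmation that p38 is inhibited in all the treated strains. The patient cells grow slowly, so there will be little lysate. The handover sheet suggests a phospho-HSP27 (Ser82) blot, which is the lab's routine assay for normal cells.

I first need to ask what an unchanged band would mean. p38 activates MK2, and MK2 phosphorylates HSP27, but other kinases can reach Ser82 too. In Rothmund–Thomson cells the band can stay undiminished despite a working inhibitor, even while it falls in normal cells. Our routine assay could therefore use up my lysate and wrongly tell me the treatment failed. Phospho-p38 would not help, since the drug blocks the enzyme's activity and its own phosphorylation may increase.

I will spend the sample on total MK2, which lets me see what p38 is doing to its direct substrate.

First, I will collect matched vehicle and drug cultures of every strain while they are still young and cycling. Senescence could alter p38 activation and confuse the comparison.

Next, I will make controls from the plentiful normal cells. Anisomycin at 30 μM for 45 minutes will show where activated MK2 runs, and phosphatase treatment of lysate should collapse that band, whereas an isoform would stay put.

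Then I will run the gel far enough to open up 45–50 kDa and probe for total MK2. Actin and tubulin are uncomfortably close, so I will use vinculin for loading.

I will read the vehicle lanes first. Each needs a doublet, or I cannot draw a conclusion for that strain. Inhibition is confirmed if the treated partner loses the slower, upper band and keeps the lower. I can record upper/(upper + lower), but there is no established pass mark. A surviving upper band sends me back to the drug stock and feeding records.

Any leftover lysate can go to phosphorylated and total HSP27. The mismatch rests on little evidence and its mechanism is unknown, so I want to see which of our strains show it. Wherever the MK2 shift vanishes and phospho-HSP27 stays, I will report successful inhibition and leave the dose alone.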